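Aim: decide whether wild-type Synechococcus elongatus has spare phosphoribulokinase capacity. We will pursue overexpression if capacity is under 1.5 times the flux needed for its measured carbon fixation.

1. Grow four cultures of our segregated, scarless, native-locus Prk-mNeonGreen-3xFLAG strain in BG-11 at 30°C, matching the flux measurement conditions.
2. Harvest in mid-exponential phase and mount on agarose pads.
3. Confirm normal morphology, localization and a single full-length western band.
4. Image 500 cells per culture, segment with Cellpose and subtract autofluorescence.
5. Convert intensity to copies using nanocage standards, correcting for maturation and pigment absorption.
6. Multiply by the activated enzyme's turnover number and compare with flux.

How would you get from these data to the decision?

The calculation runs from fluorescence to Prk subunits per cell, then to a maximum rate using the turnover number per active site at 30°C. Each carboxylation consumes one ribulose bisphosphate, so that rate can be divided by gross carbon fixation per cell. Oxygenation adds demand, but carboxysomes should keep it small.

Immature fluorophores, pigment absorption and autofluorescence are already addressed. Free mNeonGreen could inflate the count, but the single full-length band argues against that. The imaging should therefore count the fusion reasonably well.

The decision, however, concerns untagged Prk in wild type. A C-terminal fusion changes both the transcript and the protein's end, potentially altering synthesis, degradation or activity even at the native locus. Normal morphology and localization would not reveal this. If Prk is in excess, cells could lose half of it and look healthy. As a rough illustration, a true ratio of 2.4 would read as 1.2 and reverse the decision.

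Counted enzyme is also not necessarily working. Prk can be oxidized or held with CP12 and glyceraldehyde-3-phosphate dehydrogenase while remaining fluorescent and full length. Light releases much of this pool, and enzyme that can be reactivated reasonably counts as reserve. The activated turnover number thus suits a question about capacity, although the result is a ceiling rather than the operating rate.

The main surviving risk is that the tagged strain misrepresents wild type, which is quite plausible at a threshold as narrow as 1.5. Add one calibration: measure fully activated Prk activity per cell in tagged and wild-type extracts, prepared with matched lysis under the flux conditions. Use the wild-type activity to check and correct the imaging estimate, and pursue overexpression if the corrected ratio is below 1.5. A ratio clearly above that would give moderate confidence that enzyme supply is sufficient.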